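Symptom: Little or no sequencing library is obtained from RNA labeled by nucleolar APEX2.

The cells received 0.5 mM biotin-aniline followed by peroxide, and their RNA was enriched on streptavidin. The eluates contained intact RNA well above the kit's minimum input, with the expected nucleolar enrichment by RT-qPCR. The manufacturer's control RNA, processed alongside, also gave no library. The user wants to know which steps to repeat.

Empty libraries arise when too little RNA enters the preparation or when the preparation itself fails. Scant capture can reflect the customary 0.5 mM probe dose and calls for 5 mM biotin-aniline, which, unlike concentrated biotin-phenol, preserves specificity. Here, however, the eluates were ample and the kit's own control failed, placing the fault after capture. Leave the labeling unchanged. Check the adapters, enzymes, cleanup beads and cycler program, and replace suspect reagents. Once the control RNA yields a library, repeat the preparation from saved eluate.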